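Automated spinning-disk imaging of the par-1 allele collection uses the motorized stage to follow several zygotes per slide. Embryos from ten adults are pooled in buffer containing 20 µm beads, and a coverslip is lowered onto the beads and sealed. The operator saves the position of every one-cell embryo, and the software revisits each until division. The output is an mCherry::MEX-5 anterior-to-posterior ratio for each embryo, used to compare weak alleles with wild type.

1. Set up acquisition before dissecting, and log when the coverslip settles. Embryos are roughly 30 µm thick, so these beads still allow compression.
2. Survey immediately in brightfield. Save only zygotes that had reached maternal pronuclear migration at mounting and have not passed nuclear envelope breakdown. Weak mutants squeezed while establishing polarity can give erratic ratios, whereas wild type is generally tolerant, so a shared mount does not correct for this.
3. Skip uncertain embryos, including those that merely show two pronuclei, and never add them later. They will have polarized under load. Make another slide instead.
4. Finalize positions for every strain before switching on the laser, to keep selection unbiased.
5. Measure midplanes at envelope breakdown, because weak gradients may decay afterward. Subtract untagged-embryo background from fixed anterior and posterior window means, then divide anterior by posterior.
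6. Graph ratios by mounting stage, since support for this cutoff comes from just one allele. If the youngest accepted mutants stand apart or scatter more, adopt a later cutoff throughout and verify it on new slides.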